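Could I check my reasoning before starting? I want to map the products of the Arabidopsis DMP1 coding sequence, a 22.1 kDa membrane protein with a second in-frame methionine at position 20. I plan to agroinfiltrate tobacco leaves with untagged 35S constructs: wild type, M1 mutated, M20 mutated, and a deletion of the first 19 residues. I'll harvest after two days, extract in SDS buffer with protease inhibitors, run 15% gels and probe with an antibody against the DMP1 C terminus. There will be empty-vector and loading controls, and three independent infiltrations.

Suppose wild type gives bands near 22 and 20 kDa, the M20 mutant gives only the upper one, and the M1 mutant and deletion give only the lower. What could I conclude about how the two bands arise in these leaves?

The obvious reading is that translation starts at both methionines. Nineteen residues weigh roughly 2 kDa, which fits the gap, and removing each start codon removes the corresponding band.

Could the lower band be a cleavage product instead? Mutating M20 might conceivably destroy a cleavage site, but the M1 mutant makes the smaller protein with no full-length precursor available. It also comigrates with the deletion, so cleavage is a poor fit.

I also wonder whether 35S overexpression could create an extra form. Abundant transcript makes a minor product easier to see, but whether ribosomes pass the first AUG depends mainly on its sequence context, and nonspecific breakdown would hardly track both mutations so neatly. Expression level would matter for a claim about isoform proportions in Arabidopsis, but you are asking how the bands arise in these leaves.

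So your reasoning holds. The 22 kDa protein starts at M1 and the 20 kDa protein starts independently at M20, most likely through leaky ribosomal scanning.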